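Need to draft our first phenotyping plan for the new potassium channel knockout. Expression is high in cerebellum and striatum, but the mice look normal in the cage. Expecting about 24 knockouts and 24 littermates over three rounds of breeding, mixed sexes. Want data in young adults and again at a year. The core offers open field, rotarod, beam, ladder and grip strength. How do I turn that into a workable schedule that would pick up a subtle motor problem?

Run each breeding round as a cohort, tested at 10 to 12 weeks and 12 months, blind and with sex-matched littermates. Make hindfoot slips on the narrow beam your primary endpoint, since rotarod often misses subtle deficits.

After three days of handling, use week one for open field (Monday, 30 minutes), grip and weight (Tuesday), beam training (Wednesday and Thursday) and filmed testing (Friday, 12 and 6 mm, three crossings each). In week two, run the irregular ladder on Monday, then three days of rotarod (4 to 40 rpm over 300 s, three trials daily) to capture learning.

Rotarod practice may let knockouts compensate, possibly even months later. Reserving naive mice would split your numbers, so follow the 12-month repeat with an unfamiliar challenge, such as a rapidly reversing rod, and report prior testing with any null result.

Analyse with sex and cohort in the model. Your numbers give 80% power for about 0.8 SD, but little for sex differences. Pilot the beam on spare wild types, narrowing it if nobody slips.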